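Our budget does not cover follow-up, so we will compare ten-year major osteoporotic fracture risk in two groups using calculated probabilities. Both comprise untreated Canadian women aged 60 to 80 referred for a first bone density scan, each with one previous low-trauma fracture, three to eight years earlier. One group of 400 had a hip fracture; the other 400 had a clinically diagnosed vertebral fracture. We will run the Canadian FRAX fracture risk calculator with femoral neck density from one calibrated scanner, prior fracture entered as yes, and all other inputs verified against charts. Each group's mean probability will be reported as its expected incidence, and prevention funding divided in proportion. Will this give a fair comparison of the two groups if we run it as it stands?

What I get from FRAX is the average probability for women sharing a set of inputs. Previous fracture enters as yes or no, so a woman with a hip fracture and one with a vertebral fracture receive identical scores if everything else matches. Any gap between my group means must come from age, femoral neck density and the other inputs. None can come from fracture site itself.

I have little concern about input quality, given one calibrated scanner and chart verification. The national model is appropriate, and everyone is untreated. Recency could matter, but at three to eight years both groups are past the sharpest early excess. With 400 per group, sampling error should be modest, although numbers cannot remove bias.

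So does site carry risk that the inputs miss? If both groups were underestimated by the same factor, the funding shares would survive. I have no grounds to assume that. Femoral neck density directly captures part of the weakness behind a hip fracture, but captures spinal fragility less well. A collapsed vertebra also shifts load onto its neighbours, and further clinical vertebral fractures count towards my outcome. I therefore expect more unrecognised risk in the vertebral group.

Hip fracture survivors have their own unmeasured risks, especially falls, while their excess mortality shortens the time available to fracture. FRAX allows for death, but not according to fracture site. I cannot count on these errors balancing.

Would it change the money? Purely as an illustration, equal scores would split funding 50:50, whereas a true risk 30% higher in one group would warrant about 57:43. That matters, and my data could not reveal it.

I would not run this as a comparison of expected incidence. I would report the means as FRAX scores that ignore fracture site, probably shortchanging the vertebral group, and set funding shares only after adjustment using external, site-specific fracture rates, which requires no follow-up of our own.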